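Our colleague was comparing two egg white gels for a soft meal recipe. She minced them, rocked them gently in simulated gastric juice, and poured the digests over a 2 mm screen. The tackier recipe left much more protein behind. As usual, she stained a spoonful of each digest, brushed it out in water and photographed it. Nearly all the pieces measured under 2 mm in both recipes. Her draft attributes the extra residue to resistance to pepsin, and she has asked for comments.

The photographs cannot support that conclusion. Tacky fragments may reach the screen stuck together, and brushing them out in water erases those clumps. She should repeat the run with spare tubes, tipping each gently into a dish and photographing it straight away in its own juice. Whatever moves as a unit when the dish tilts counts as one object. She should record the fraction of particle area in objects wider than 2 mm, then disperse and rephotograph. If the large objects vanish, adhesion could explain the residue. This check is not yet validated, so she should include a nonsticky control.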